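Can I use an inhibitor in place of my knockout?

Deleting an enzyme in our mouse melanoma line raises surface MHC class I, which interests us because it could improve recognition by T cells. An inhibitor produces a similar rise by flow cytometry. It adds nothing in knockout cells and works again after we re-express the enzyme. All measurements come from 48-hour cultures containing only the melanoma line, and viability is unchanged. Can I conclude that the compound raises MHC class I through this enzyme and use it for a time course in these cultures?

Data like yours arise when a protein restrains a process inside the cell, so that removing or blocking it releases the same response. The loss of the drug effect in knockout cells and its return after re-expression are the usual evidence for that reading, and it is the right one here.

Those controls fall short when an animal receives the inhibitor and the claim concerns immunity. The drug then reaches leukocytes and their precursors, which a deletion in cancer cells does not directly alter. It can slow tumors just as well while shifting infiltration the opposite way. Evidence for such reversals is limited and mixed, so any later mouse work should check leukocyte counts and efficacy in Rag2-deficient hosts.

Your wells contain only melanoma cells, so both interventions act on the same population and there are no leukocytes to suppress. Go ahead with the time course. Include matched vehicle wells at each time, gate on live single cells, and compare median fluorescence across independent cultures. Report an enzyme-dependent rise in MHC class I in vitro.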